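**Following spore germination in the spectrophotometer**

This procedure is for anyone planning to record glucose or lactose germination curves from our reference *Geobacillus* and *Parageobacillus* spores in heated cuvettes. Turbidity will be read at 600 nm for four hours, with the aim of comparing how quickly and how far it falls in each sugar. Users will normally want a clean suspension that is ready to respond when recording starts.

The curve arises because germinating spores take up water and scatter less light, the same change that darkens them under phase contrast. It is tempting to clean the stock with ethanol and then heat-activate it, but in these organisms that sequence essentially abolishes germination in both sugars. Either treatment alone activates the spores. A flat trace after both therefore cannot show that the sugar is ineffective.

1. **Grow three cultures in liquid TYE for four days at 55 °C and 250 rpm.** Harvesting at one or two days, or growing at 50 or 60 °C, weakens the sugar response of ethanol-purified *Geobacillus*. Waiting seven days impairs its lactose response.
2. **Pellet at 3345 × g for 20 min at 4 °C.** This separates the spores from spent medium.
3. **Give exactly one activation.** This choice matters most. Our default is one water wash, 1 h in 50% ethanol at 25 °C, and four water washes, which also kills vegetative cells. Omit Tween, because it makes ethanol activation unreliable. The comparable alternative is four water washes, 30 min at 100 °C, and 15 min on ice.
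4. **Write the treatment on the tube.** Otherwise the next user may heat an ethanol-treated stock out of habit.
5. **Adjust to OD600 0.4–0.6 in 25 mM HEPES, pH 7.4, with 100 mM sugar.** Include a cuvette of spores without sugar to show background drift.
6. **Record for 4 h at 55 °C.** Cap the cuvettes to limit evaporation, and mix before readings because settling also lowers turbidity.
7. **Score 100–150 spores per preparation by phase contrast at the end.** Count dark and grey spores as germinated, since percentage loss of turbidity is not percentage germination.
8. **Divide each reading by its starting value.** This allows for differences in loading. Compare the glucose and lactose curves from the same singly activated stock.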